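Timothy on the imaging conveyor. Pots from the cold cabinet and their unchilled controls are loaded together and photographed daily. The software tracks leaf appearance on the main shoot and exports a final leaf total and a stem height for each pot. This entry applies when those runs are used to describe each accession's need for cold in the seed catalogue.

Entering "no cold needed" because exported totals match would mislabel many accessions. Timothy often responds without changing its leaf number.

1. Enter flat totals as undetermined, since they cannot exclude a response.
2. Set 16 h days, because 20 h can replace cold in northern types.
3. Compare heading dates and proportions for about 100 days, since these show whether cold enables or advances flowering.
4. Inspect tillers and dissect doubtful tips, because tall stems can remain vegetative.
5. Catalogue the heading response with its photoperiod, since the class can change with day length.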